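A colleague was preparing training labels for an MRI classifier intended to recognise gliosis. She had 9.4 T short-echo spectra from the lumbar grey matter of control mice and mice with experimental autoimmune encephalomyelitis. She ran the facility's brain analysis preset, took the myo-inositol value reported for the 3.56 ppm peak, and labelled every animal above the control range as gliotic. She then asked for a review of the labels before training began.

Treating this peak as a glial marker is customary in brain, but in lumbar cord it overlooks glycine, which appears to be the larger contributor. A basis lacking glycine can pass its signal to myo-inositol, and cord lines are too broad to reveal the mistake by eye. Her classifier might thus learn to predict raised glycine under the name of gliosis.

The essential repair is to refit every spectrum with both compounds in a basis matched to her sequence. The range should reach 4.2 ppm, taking in myo-inositol's resonance at 4.06 ppm. She should use only scans with consistent grey matter placement, echo times near 14 ms and water linewidths no greater than about 28 Hz.

Next, she should drop glycine and see whether the residual between 3.45 and 3.65 ppm worsens. A clear penalty in cord, with little in hippocampal control spectra, supports the assignment. Phantoms and a few acquisitions near 30 ms offer another test, as scalar coupling suppresses myo-inositol there while glycine remains detectable. These checks matter because the evidence covers just one model at one stage and lacks adjuvant-only controls.

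She should then accept values with Cramér-Rao bounds of about 15% or less and tabulate how many mice qualify in each group. Myo-inositol may fail in most sick animals. Its change would then be undetermined, with a rise still possible. Before comparing ratios, she must also establish that creatine holds steady against water.

Even a successful refit will not rescue the present labels. Unless myo-inositol's other resonances also increase, the larger peak is best described as probable glycine, reflecting altered amino acid metabolism during neuroinflammation. Gliosis does occur in this disease, but her training labels should come from astrocyte and microglial stains of the scanned segments.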